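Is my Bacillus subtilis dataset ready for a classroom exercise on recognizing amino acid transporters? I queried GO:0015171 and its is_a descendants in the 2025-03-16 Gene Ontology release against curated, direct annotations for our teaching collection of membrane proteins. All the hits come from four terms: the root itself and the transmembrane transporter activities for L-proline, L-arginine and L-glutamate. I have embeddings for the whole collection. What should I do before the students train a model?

Yes, you can use that class as it stands. The deciding detail is your list of four contributing terms, each of which describes moving an amino acid across a membrane.

Queries like yours go wrong when proteins arrive through a descendant that does not belong under the root. In your release, glutamate-gated ion channels (GO:0004970) are such a descendant. Glutamate opens them, but inorganic ions pass through. Filtering for curated evidence would not exclude them, since evidence codes say nothing about links between terms. The remedy in that case is to trace the wrong link, subtract the misplaced term and its descendants, and collect proteins again from direct annotations.

None of your hits comes from that branch. Your L-glutamate term describes actual glutamate transport, and the other three fit equally well. Pruning would return the same proteins, so carry on with the ordinary preparation.

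1. Save the release date, annotation file and four term identifiers so that students can reproduce the selection.
2. Drop any annotations qualified with NOT, and keep one row per protein, since a carrier may have several substrates.
3. Choose comparison proteins with other established functions. A protein with no annotation could still transport amino acids.
4. Give the students a table of families, domains and class sizes, and assign close relatives to the same cross-validation fold.
5. Have them fit preprocessing and a simple regularized classifier on training folds only. Any removal of statistical outliers must stay there too, because removing awkward proteins beforehand can flatter the result.
6. Ask them to report balanced accuracy for every fold. A small collection can give noisy scores, so they should avoid ranking models on slight differences.

If you later add proteins or update the ontology, print the contributing terms again and read any new definitions. For the present collection, your query has produced the class you intended.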